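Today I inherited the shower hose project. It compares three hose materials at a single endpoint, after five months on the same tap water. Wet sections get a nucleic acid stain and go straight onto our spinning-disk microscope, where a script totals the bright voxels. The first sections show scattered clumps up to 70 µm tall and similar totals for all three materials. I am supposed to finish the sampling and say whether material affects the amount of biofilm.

What would make those totals equal? The hoses might carry equal biomass, or dye might reach only the skin of each clump. A spinning disk cannot record unstained cells any more than a point scanner can. The hose with the biggest clumps would lose the most signal, possibly hiding a severalfold difference, and its replicates would all err together.

So I will first reslice the biggest clumps in XZ and YZ, since projections can conceal empty centers. Where I find shells, I will call the volume a lower bound and also report it with outlines filled slice by slice. I cannot assume dye is responsible, because cavities and light loss look similar. Longer staining of a spare section should help me tell.

I also need evidence independent of imaging. I will split each remaining section, sonicate one piece for about three minutes in filtered, dechlorinated water, then scrape, rinse and pool. Flow cytometry and intracellular ATP give concentrations, which I multiply by pooled volume over sampled area. If those separate the hoses while clumps look hollow, I will rank the materials by them.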